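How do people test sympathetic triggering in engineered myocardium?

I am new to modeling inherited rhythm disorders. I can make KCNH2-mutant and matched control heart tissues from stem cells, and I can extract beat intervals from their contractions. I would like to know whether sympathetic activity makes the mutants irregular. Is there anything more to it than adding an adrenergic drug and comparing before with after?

Yes, because part of the defect may lie in the nerves. Sympathetic neurons use KCNH2 as well, and variants can make them fire excessively. A drug in the bath reproduces neither that firing nor the local release of several transmitters. Mutant tissue can therefore become steadier with isoprenaline yet irregular when its neurons are activated.

Let sympathetic organoids carrying your variant fuse with the muscle for six weeks. Also prepare entirely healthy tissues, plus healthy muscle with mutant neurons to see whether the nerves alone cause trouble.

After a baseline recording, apply 100 nM atropine to remove cholinergic effects, followed by 30 µM nicotine to excite the neurons. Measure the standard deviation of beat intervals within the first 30 seconds, as the disturbance may pass quickly, and look for true extra beats. Persistence under 1 µM propranolol is compatible with a neuronal cause, although the responsible transmitter is unsettled.

This may not hold for every variant, so compare isoprenaline yourself and include a nicotine control without neurons. If you cannot add nerves, report that sympathetic triggering remains untested.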